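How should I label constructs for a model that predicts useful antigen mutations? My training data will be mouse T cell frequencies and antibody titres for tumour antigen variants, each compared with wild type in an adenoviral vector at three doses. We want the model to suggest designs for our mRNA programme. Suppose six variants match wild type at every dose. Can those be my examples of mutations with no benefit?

Those labels could teach your model to reject the very mutations you want. A variant that equals wild type in adenovirus-immunised mice, even at several doses, can produce stronger T cell and antibody responses when delivered as mRNA. The pattern is established for a point mutant of the HERV-K envelope, so for other antigens the right entry is "unresolved".

Store delivery format with every measurement, and get your labels from the format you want to predict. Make the six variants and wild type as mRNA in lipid nanoparticles. Starting with about ten mice each, give an intramuscular prime and boost of 1.5 µg in 100 µL, half in each hind leg. Run antibody ELISAs, and stain splenic T cells for IFN-γ and TNF-α together after 5 hours with peptide. Normalise to wild-type mRNA, since you should expect lower responses overall than with adenovirus.

For now, keep all six as candidates and leave them out of the negative training set until their mRNA comparisons supply a label.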